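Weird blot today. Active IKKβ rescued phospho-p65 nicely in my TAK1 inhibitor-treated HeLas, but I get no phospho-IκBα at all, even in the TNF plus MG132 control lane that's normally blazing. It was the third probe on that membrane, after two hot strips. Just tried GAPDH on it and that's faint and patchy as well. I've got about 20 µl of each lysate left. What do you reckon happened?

Most likely the two hot strips took much of the protein off your membrane. Faint, patchy GAPDH alongside a dead positive control means the missing phospho-IκBα tells you nothing about the biology. Your earlier phospho-p65 result should still stand, though it needs a fresh loading control.

Stain the membrane with Ponceau before spending any lysate. Weak, patchy lanes would support protein loss. If the lanes look good, suspect damaged epitopes, leftover stripping buffer or tired detection reagents, so wash thoroughly, reblock and retry GAPDH with fresh secondary and ECL.

Either way, I'd run a new gel with 8 to 10 µl of each lysate, keeping the rest frozen. Probe phospho-IκBα first, overnight at 4°C, using freshly diluted antibody in 5% BSA/TBST unless the datasheet says otherwise. Cut the membrane at about 50 and 90 kDa so you can also probe phospho-p65 and vinculin without stripping. Vinculin is the better loading control here because GAPDH runs almost on top of IκBα.

If TNF plus MG132 is still blank, try another antibody vial on freshly made control lysate with phosphatase inhibitors before using your last aliquots. If only the rescue lane is weak, active IKKβ may simply be driving IκBα degradation, so include MG132 in that condition next time.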